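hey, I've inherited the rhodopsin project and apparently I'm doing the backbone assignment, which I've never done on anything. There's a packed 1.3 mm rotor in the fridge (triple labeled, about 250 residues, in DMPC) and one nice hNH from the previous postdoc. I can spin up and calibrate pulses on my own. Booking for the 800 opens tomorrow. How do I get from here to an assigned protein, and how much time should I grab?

Grab three days now for checks, then about six weeks in two or three blocks. You'll record pairs of spectra that link each amide to its neighbor through shared shifts.

1. Ask the previous postdoc whether the sample is deuterated and how it was back-exchanged. Rhodopsin cores exchange poorly, so a nice hNH may show mostly loops.

2. Spin at 55 to 60 kHz, match the old sample temperature (friction adds tens of degrees), and reproduce the hNH. Keep it dark if it bleaches.

3. Record an hCANH and count peaks. Around 180 or more is encouraging. Nearer 100, consider a better exchanged sample before using the long blocks.

4. Collect hCANH with hCAcoNH, hCONH with hCOcaNH, and hcaCBcaNH with hcaCBcacoNH. Allow one or two days each for hCANH and hCONH, and three to seven for the others. Run day-long pieces with an hNH between them to catch drift or degradation.

5. Keep two of those weeks for one more pair, because at 250 residues overlap in the six 3Ds can leave most residues unassigned despite sharp lines. If a short trial shows enough signal, record the 4D hCOCANH and hcoCACONH with non-uniform sampling, which match CA and CO together. Otherwise try the 3D hNcacoNH and hNcocaNH, which link neighbors through nitrogen.

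6. Reference everything identically, pick in CcpNmr, run FLYA with all the experiments defined in its library, and verify by hand, starting from the distinctive Gly, Ala, Ser and Thr shifts. Check the BMRB for your protein or a relative.

Expect a partial automatic result even then, and a few months of analysis. Set up the sequences on a model protein first, where mistakes show in minutes.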